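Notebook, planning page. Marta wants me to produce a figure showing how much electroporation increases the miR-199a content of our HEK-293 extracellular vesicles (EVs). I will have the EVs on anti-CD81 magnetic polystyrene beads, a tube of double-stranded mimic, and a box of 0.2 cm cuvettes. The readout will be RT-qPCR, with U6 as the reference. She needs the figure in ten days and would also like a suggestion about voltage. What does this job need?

My instinct is to pulse, wash, digest and call the remainder cargo. That would mislead me, because these coated beads adsorb mimic and keep some through both washing and RNase, with no pulse at all. The PCR cannot tell me where the RNA sits. I would get a high control, a small fold increase and an unfairly low opinion of electroporation.

Could I just clean harder? More washes or enzyme would gain me little. The important change comes earlier: I need to block the beads before any mimic touches them. Whether the antibody or the bead material does the binding is unsettled, but blocking helps regardless.

So every aliquot, including the unpulsed one, first gets poly(A) carrier RNA in electroporation buffer. I'll start at 25 µg/mL for 5 minutes at room temperature. Then I add mimic to 10 ng/µL, pulse all but the control, and move everything into 5 mM EDTA for 45 minutes on ice.

The block only removes part of the background, so RNase stays. I'll pull the beads down on the magnet, wash once in TE containing 200 µg/mL RNase A, and rotate them in a fresh portion for 20 minutes at room temperature.

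Ten days leaves room to freeze the tubes in that solution for three days at −20 °C. Freezing cuts the unpulsed signal more than the pulsed, giving the clearest separation. I should expect about half my U6 to go, so the control must be frozen too.

As for voltage, 3 kV/cm gives more cargo signal than the customary 1 kV/cm after this treatment, though that rests on one comparison and the gain could be RNase-resistant aggregates. It is worth a cuvette.

I'll run blocked aliquots at 0, 200 and 600 V on Friday, extract on Monday, and plot each pulsed miR-199a/U6 value relative to the 0 V sample.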